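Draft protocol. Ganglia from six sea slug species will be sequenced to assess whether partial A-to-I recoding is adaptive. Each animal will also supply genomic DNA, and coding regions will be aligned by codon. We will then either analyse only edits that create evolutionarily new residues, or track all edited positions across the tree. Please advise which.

Comments. Paired DNA removes the familiar risk of mistaking heterozygosity for editing. The first option, however, infers today's preference from yesterday's state, although preferences change and old states can remain useful alongside new ones. It could lose adaptive restorative edits and keep novel edits that merely substitute for G.

Ancestral G proves only earlier tolerance. Choose the second option, and test the substitutions implied if editability has no value.

1. Call ancestral editing for each path without its tested descendant.
2. Count recoding and synonymous sites above 10% (N, S) and below 5% (Nw, Sw).
3. Cap A-preferring sites at NA = S × Nw/Sw, assuming that weak sites prefer A and stronger unwanted editing is purged at least equally well.
4. Test by simulation for fewer substitutions than NA × RN + (N − NA) × RS, using background nonsynonymous (RN) and synonymous (RS) A-to-G rates.
5. Because coleoid findings conflict and may not extend to slugs, vary species sampling and the ancestral editing rule independently.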